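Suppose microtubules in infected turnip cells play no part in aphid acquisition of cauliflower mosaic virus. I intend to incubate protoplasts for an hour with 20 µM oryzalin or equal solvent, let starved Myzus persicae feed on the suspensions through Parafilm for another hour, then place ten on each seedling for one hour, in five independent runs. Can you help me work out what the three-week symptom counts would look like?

You should see about the same proportion of symptomatic seedlings in the oryzalin and solvent groups, with no consistent difference across the five runs. The absolute level depends on your protoplasts and aphids. As a rough illustration, if the solvent group gave 10 infected plants out of 30, the oryzalin group would also average about 10, with individual runs commonly falling between 6 and 14.

An hour in 20 µM oryzalin should depolymerise most of the protoplasts' microtubules while leaving the cells alive. They already contain virions and the helper protein P2 that attaches them to the aphid's stylets. If microtubules contribute nothing to acquisition, the aphids will pick up equivalent loads from both suspensions and deliver them equally well.

The aphids do encounter the drug as they feed, so it is reasonable to ask whether it could lower transmission by acting on them. It would have to disturb probing or virus attachment within about two hours. Oryzalin is strongly selective for plant and certain protist tubulins and binds animal tubulin poorly, and the aphids take in only a minute volume of a dilute solution. The virus is also held on the cuticle at the stylet tips, with no need to enter aphid cells or use their cytoskeleton, and there is no good reason to expect oryzalin to block that binding. A direct effect is therefore unlikely to shift your counts. Solvent exposure is shared by both groups, and the trace of drug carried on stylets is far too small to affect the seedlings.

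By three weeks, infected plants in both groups should show the usual vein clearing and mosaic. Compare the treatments within each run, since preparations may vary considerably. Oryzalin should come out slightly ahead in some runs and slightly behind in others, with an overall transmission ratio close to one.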